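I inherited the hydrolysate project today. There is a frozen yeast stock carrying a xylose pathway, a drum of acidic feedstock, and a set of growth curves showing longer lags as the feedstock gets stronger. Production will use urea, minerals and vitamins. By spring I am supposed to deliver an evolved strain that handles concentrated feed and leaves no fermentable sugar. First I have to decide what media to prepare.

My instinct is to copy production, but what would that reward? If growth stops before xylose, which goes last, I am probably just breeding quick-starting survivors. I need dense cultures that get that far. Most lines will therefore receive yeast extract at 10 g/L, with every restart at OD600 0.1 or below so crowding cannot substitute for tolerance. Some descendants should finish xylose on urea too, and I will find them by measuring residual sugar in strong production medium. Support for this is limited, so I will keep two mineral lines as a check.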